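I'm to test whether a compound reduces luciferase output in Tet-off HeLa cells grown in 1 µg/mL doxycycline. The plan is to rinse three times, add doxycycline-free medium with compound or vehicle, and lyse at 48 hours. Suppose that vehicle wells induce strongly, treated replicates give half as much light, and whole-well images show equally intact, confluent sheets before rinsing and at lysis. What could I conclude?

I'd be washing an attached layer and then interpreting a missing signal, so I should ask whether the material itself could have left. Aerogel implant sections can slip off slides during staining, leaving gaps that resemble resorption. With loosely adherent 293T producers, washing tends to cut the cumulative harvest, probably through similar disturbance, and at 1 ng/mL doxycycline it is unnecessary.

That problem requires a grip too weak for the rinse. HeLa cells ordinarily tolerate rinsing, and the images would show that these had stayed through the whole exposure. Washing is also standard at my thousandfold higher dose.

I could conclude that the compound lowers luciferase activity, though not yet whether it acts on expression or on the enzyme. I'll keep all three rinses and run the plan as written.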